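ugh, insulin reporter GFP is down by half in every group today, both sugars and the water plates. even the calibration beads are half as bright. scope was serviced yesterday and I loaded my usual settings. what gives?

It's almost certainly the scope, since your treatments can't dim the beads. Most likely the service changed something your saved settings don't control.

Check first for an ND filter left in or a beam splitter sending half the light to the eyepieces, as either could give a neat halving. Look at the beads by eye under lamp or LED illumination, then check the port selector is set to 100% camera. If they look dim by eye too, check the ND slider, aperture diaphragm and filter cube, and pull out any DIC analyzer. Then compare today's metadata with an old image for exposure, gain, binning and bit depth, in case the software was reset.

If all that matches, ask the engineer what was changed and have them measure power at the objective. A poorly seated light guide or misaligned lamp could do it, as could laser or pinhole alignment on a confocal.

Once the beads read normally, reimage if you can. Otherwise, today's groups are still comparable with each other, provided the signal is well above background and the field is evenly lit. To compare across days, subtract background and normalize to each day's beads, so save a bead image before you touch anything.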